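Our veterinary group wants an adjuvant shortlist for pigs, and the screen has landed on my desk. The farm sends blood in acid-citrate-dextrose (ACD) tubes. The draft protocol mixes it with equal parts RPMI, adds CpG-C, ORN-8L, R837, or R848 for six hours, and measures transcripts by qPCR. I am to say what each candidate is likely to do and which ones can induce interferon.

My biggest risk is discarding CpG-C because I expected interferon from its receptor and then tested it in a setting that may not show any. In human ACD blood handled this way, the oligonucleotides CpG-C and ORN-8L tend to drive IL-1/NF-κB genes without the interferon expected from isolated mononuclear cells (PBMCs). The small molecules R837 and R848 still give interferon. That picture rests on limited evidence, labs disagree, and pig receptors may respond differently, so I have to test it in our animals.

First, I group the candidates by chemistry and look for pig data matching our tubes, matrix, and timing. Failing that, my provisional call is inflammation for both oligonucleotides, with no interferon assumed. The small molecules are my likelier interferon inducers, and R848 should be inflammatory as well.

Second, I split each pilot bleed into whole blood and PBMCs and run a dilution series of each oligonucleotide in both. Every animal gets unstimulated wells, R848 to test interferon production, and recombinant porcine IFN-α to test responsiveness.

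Third, I calculate 100 × (genes up at least twofold) / (genes in the set), relative to that animal's unstimulated sample. I do this once for IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA, and again for IFIT1, ISG15, MX1, and RSAD2, using assays for the pig counterparts.

Fourth, I read the controls before rejecting anything. Interferon confined to PBMCs, with working blood controls, points toward the matrix, though it cannot distinguish plasma from anticoagulant or cell mixture. Flow cytometry for B-cell activation gives another check on CpG-C. Inflammation counts only after endotoxin is excluded, and it does not identify the receptor responsible.

Unless the pilot shows TLR9-driven interferon in blood, I will judge that property in PBMCs. Adding a delivery reagent or changing the tubes, doses, oligonucleotides, or timing means piloting again.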